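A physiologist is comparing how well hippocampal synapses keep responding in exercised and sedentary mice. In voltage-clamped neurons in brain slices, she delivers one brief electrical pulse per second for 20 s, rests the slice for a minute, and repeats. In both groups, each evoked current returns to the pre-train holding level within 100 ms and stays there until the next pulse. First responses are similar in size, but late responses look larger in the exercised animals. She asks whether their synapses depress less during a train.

**1. Under what conditions could equal first responses and unequal late responses appear without any difference in adaptation?**

This happens when each event leaves a negative tail that outlasts the interval between events. Block-design fMRI is the familiar case. Every brief stimulus produces a positive BOLD response and then an undershoot, and the overlapping undershoots pull down the plateau while mostly missing the onset peak. A group with weaker undershoots appears to hold its response better. In that setting, one measures the signal after the block and compares plateaus among participants matched on it before drawing conclusions about adaptation.

**2. Which observation decides whether that concern applies to these recordings?**

The current is back at its original holding level within 100 ms and remains there. With pulses a second apart, that leaves about 900 ms of flat baseline before each new response. There is no leftover current to add to or subtract from the next one, so a smaller late response really is a smaller evoked current. Matching on a post-train signal would correct nothing, and the ordinary late-to-early ratio is appropriate.

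**3. What are the steps of the analysis, and what may she conclude?**

First, she applies her usual quality criteria, including stable series resistance, equally to both groups. Second, she measures each peak from the baseline just before its pulse, excluding the stimulus artifact. Third, she averages the amplitudes at each pulse position across a cell's trains. Fourth, she calculates the ratio for each cell as the mean amplitude of pulses 16–20 divided by the amplitude of pulse 1. Fifth, she compares the ratios using either one mean per mouse or a mixed model with cells nested within mice, because cells from one animal are not independent. Finally, she reports the difference and its confidence interval alongside the first-pulse amplitudes.

A reliably higher ratio in exercised mice supports less synaptic depression at this stimulation rate. The ratio alone does not identify the cellular mechanism.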